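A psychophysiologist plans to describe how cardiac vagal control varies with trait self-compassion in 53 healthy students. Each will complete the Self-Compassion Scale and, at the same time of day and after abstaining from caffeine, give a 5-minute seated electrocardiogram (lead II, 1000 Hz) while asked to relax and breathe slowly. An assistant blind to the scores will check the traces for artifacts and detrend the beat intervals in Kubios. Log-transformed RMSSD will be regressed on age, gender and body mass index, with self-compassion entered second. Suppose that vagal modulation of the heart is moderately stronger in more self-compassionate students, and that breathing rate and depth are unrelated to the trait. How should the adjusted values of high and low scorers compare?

High scorers should have higher adjusted log RMSSD than low scorers. Self-compassion should take a positive coefficient at the second step and explain a modest share of variance beyond age, gender and body mass index.

The vagus acts on the sinoatrial node quickly enough to change the interval from one beat to the next, whereas sympathetic effects develop over several seconds. RMSSD measures those successive differences, so stronger vagal modulation raises it. Five minutes sampled at 1000 Hz is ample for estimating it.

Could the result depend on choosing RMSSD over another index? That would require the indices to rank students differently in a way tied to self-compassion, and the obvious route is breathing. Slow breathing can move respiratory variation below the 0.15 Hz boundary of the high-frequency band, distorting spectral estimates. RMSSD has no such cutoff, and here breathing rate and depth are unrelated to the trait. Differences in breathing will therefore add scatter without favouring either end of the scale, and the expected direction stands.

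As a rough illustration, if the partial correlation is 0.3 and the residual standard deviation of natural-log RMSSD is 0.5, students one standard deviation above and below the mean in self-compassion would differ by about 0.3 log units, or 35% in RMSSD. With 53 students, an effect of that size would reach significance a little over half the time, and individual values would overlap considerably.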